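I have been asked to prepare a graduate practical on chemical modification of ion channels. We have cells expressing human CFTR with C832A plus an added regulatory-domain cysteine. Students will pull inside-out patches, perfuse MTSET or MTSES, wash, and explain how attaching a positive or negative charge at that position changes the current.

They could see opposite effects without the added cysteine. MTSET lifts C832A's own current two- to threefold with or without PKA, while 50 µM MTSES inhibits it strongly and permanently. Even a tripling that outlasts washing proves nothing about our position.

I'll omit MTSES and supply plain C832A too. Students will divide leak-subtracted current after MTSET by current before it, without PKA, and ask whether the mutant significantly exceeds the parent. Responsive sites can reach roughly ten- to twentyfold. Laboratories disagree about these background effects, so I'll check both before class.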